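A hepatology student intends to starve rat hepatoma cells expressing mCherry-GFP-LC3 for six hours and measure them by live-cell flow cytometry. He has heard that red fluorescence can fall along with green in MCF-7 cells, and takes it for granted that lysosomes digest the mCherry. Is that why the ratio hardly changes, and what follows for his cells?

Starvation leaves fractions g and r of green and red, so the ratio scales by g/r and similar losses cancel. In MCF-7 cells, both losses largely require lysosomal acidification. Digestion is the favoured explanation for red loss, but slower synthesis may play a part.

Labs' results disagree, so he should test his cells fed and starved, with and without bafilomycin A1. Stable red permits the ratio. If bafilomycin-sensitive red loss flattens it, he should report 1 − g/g₀ and 1 − r/r₀, taking g₀ and r₀ from identically treated cells expressing mCherry-GFP without LC3.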